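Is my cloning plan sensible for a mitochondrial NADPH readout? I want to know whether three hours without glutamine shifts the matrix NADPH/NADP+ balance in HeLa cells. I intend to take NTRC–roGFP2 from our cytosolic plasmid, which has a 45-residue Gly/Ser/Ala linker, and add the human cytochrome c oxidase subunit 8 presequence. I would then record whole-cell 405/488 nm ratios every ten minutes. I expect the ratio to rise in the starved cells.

Any rise you saw would be credited to the wrong compartment. Even with that presequence, the 45-residue sensor fails to accumulate in HeLa mitochondria and glows in the cytosol, and a whole-cell ratio won't warn you.

Switch to the 30-residue linker. That version reaches mitochondria and responds essentially the same to NADPH in vitro. The long one probably fails at import, though the cause could be its particular sequence rather than its length. The fix is the same either way.

1. Assemble your presequence, NTRC with both catalytic domains, the 30-residue Gly/Ser/Ala linker and roGFP2, in that order.

2. Image the cells with a mitochondrial dye before doing any time course. The sensor should trace the stained network. If you need proof that it is inside the organelles, add a protease protection assay.

3. Make an inactive control with the same presequence and linker, changing the reductase's four active-site cysteines to serines. This control still responds to dithiothreitol and peroxide, so a response to those reagents is no proof of NADPH sensing.

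4. Purify the sensor and the control, and test each with 500 μM NADPH. Use the dimer, since the monomer doesn't respond. You are looking for a response from the active sensor that the control lacks.

5. Calibrate the 405/488 nm excitation ratio in the mitochondria themselves. Reduce fully with dithiothreitol and oxidize fully with peroxide to establish the two ends of the range.

6. Image unstarved cells on the same schedule. The mitochondrial signal can drift toward oxidation over a few hours in imaging buffer, which could look just like the effect you expect.

Keep your existing plasmid for cytosolic work. For this question, clone the 30-residue version, confirm its location, and attribute to glutamine withdrawal only the change beyond that in the time-matched cells.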